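A method built around one version of its target can score other versions as absent. Standard genome repeat searches recognise dispersed elements and short repeated units, but can pass over long tandem arrays. The total looks reasonable even when much of the repetitive DNA is uncounted.

Influenza subtyping primers proven chiefly in birds can likewise miss even strong pig samples, probably through sequence mismatch, although another viral gene remains detectable. In neither case does repeating the procedure address the blind spot.

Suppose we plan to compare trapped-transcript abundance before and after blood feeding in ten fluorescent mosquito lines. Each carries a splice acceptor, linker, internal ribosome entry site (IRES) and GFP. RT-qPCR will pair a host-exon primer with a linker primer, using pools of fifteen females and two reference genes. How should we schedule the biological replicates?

This assay also takes one version for the total, so any other drops out of every replicate. Linker-free transcripts would be the uncounted arrays or untyped pig viruses. Abundance would read low, and a shift in splicing could pass for a change in expression.

Schedule junction mapping before any replicates. As one mosquito construct shows, good fluorescence is compatible with splicing to a cryptic acceptor just before the reporter, which removes linker and IRES.

1. Run 5' RACE on fed and unfed samples, with antisense primers about 250, 150 and 75 bases into GFP's coding sequence.
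2. Sequence all products, including short ones, and locate where cassette sequence ends.
3. Confirm that each junction follows a cassette AG and matches a host donor.
4. Move the qPCR reverse primer into GFP, validate it on each form found, and then book the replicates.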